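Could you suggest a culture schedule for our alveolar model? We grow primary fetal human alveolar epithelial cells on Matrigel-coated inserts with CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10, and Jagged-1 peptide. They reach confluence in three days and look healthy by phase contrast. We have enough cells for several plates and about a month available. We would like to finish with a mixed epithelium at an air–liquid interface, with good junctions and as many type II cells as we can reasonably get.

Give the cultures two weeks under medium before exposing them to air. Confluence only tells you that the type I-like sheet has closed. Type II cells build up later, and lifting on day 3 leaves you with fewer of them.

1. Seed 50,000–60,000 cells/cm² and feed every two to three days. Keep your present medium throughout, since submersion alone will not preserve the epithelium.
2. Fix submerged inserts on days 3, 7, 14, and 21. Record HTII-280+ cells per area and as a percentage of all nuclei. Surfactant proteins are too widely expressed at this stage to identify type II cells.
3. Withdraw the apical medium when that percentage flattens, usually by day 14. Waiting a third week risks a decline.
4. Allow 7–14 days in air, then assess maturation by junction imaging and phosphatidylcholine content.

This schedule has had little testing across cell sources. To see what it gains you, lift a few inserts at confluence, leave a few submerged, and harvest them on the same day as the rest.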